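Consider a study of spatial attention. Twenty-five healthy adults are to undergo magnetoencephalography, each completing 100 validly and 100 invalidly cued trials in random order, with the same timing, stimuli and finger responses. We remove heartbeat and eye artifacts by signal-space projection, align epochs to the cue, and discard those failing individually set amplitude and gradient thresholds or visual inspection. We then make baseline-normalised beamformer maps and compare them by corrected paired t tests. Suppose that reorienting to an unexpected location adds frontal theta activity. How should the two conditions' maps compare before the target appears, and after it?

Let's follow the signal from the cortex to the map. Until the target appears, a participant cannot know whether the cue is valid, because the order is random. Both conditions therefore contain the same cue processing and anticipation. They then pass through the same sensors and the same artifact projection, which may remove a little brain signal but does so equally. Since the timing is identical, aligning to the cue also aligns the targets.

Next we discard trials. Could we lose more from one condition and end up with a noisier map? We could if invalid targets provoked many more blinks or movements, but the trials are interleaved, the responses match, and each person's thresholds apply to both. Most rejections should be unrelated to validity. As a rough illustration, keeping 85 trials against 90 changes the standard error by only about 3%. We would need a large, consistent imbalance, such as 50 against 90, to worry seriously about biased estimates, and nothing here suggests one. The retained counts will readily confirm this.

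Finally, we estimate theta power and divide by baseline. Each theta cycle lasts about 125–250 milliseconds, so our analysis spreads activity in time, and some post-target power can appear slightly before target onset. That matters only for windows close to the target, and we avoid it by using pre-target data alone or leaving a gap of at least half the analysis window. A pre-cue baseline is safely shared by both conditions.

So before the target, both maps should show similar cue-related activity, with no reliable difference in the corrected paired test. After the target, both should show target-related responses, but invalid trials should have greater frontal theta over the following few hundred milliseconds. Provided the effect is large enough to detect in twenty-five people, we will see a positive frontal cluster for invalid minus valid, which we can attribute to reorienting.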